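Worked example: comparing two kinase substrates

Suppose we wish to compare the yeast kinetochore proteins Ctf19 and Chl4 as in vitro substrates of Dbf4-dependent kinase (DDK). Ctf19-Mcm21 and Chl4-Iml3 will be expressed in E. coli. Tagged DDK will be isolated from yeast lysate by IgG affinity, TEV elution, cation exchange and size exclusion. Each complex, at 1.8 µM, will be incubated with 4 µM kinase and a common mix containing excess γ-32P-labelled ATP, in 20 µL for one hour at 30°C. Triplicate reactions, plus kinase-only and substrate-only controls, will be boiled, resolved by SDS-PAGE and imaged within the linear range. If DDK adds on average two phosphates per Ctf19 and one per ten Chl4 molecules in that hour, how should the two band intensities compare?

I'll begin with the amounts. Each reaction holds 1.8 µM in 20 µL, or 36 pmol of substrate. Two phosphates per Ctf19 gives 72 pmol of incorporated phosphate, and one per ten Chl4 gives 3.6 pmol. The common ATP mix gives both the same specific activity, and radioactivity counts phosphates regardless of protein size or staining.

This method works best for proteins whose phosphates survive boiling and whose bands separate from other labelled species. DDK makes serine and threonine phosphoesters, which survive ordinary sample preparation. Separation deserves more thought, because the kinase is abundant and autophosphorylates. Cdc7, at roughly 58 kDa, should run above Chl4, at roughly 53 kDa, and the kinase-only lane will show any spillover. Ctf19 and Mcm21 are both roughly 43 kDa, so they may overlap unless a tag separates them. However, Mcm21 would need about one phosphate per molecule to raise that signal by half, and nothing given suggests this. I would identify the bands on the stained gel, shifting one partner with a tag if necessary.

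Could another yeast kinase be doing the labelling? The substrate-only control wouldn't reveal it, and even a trace enzyme can turn over many times. But it would have to survive affinity capture, specific protease elution and two further separations, then rival 4 µM DDK on these substrates. That seems unlikely, and the stated stoichiometries are in any case those added by DDK. A kinase-dead preparation would confirm the attribution if needed.

I therefore expect the Ctf19 band to be about 20 times as intense as the Chl4 band, with equal loading and background subtraction, integrating any phosphorylation-shifted forms. That ratio describes phosphate incorporated in one hour. It need not equal the ratio of catalytic efficiencies, since Ctf19 sites may already be approaching saturation.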